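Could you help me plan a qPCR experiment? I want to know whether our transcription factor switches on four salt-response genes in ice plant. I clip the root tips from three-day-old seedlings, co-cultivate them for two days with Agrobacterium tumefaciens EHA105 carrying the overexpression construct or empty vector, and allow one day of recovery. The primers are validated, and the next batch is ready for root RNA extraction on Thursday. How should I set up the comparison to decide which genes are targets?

Change Thursday's harvest to cotyledons. Clipping the root tip raises the transformation rate, but EHA105 gives transient expression mainly in cotyledons, with none detectable by GUS staining in roots. Root RNA could make all four genes look unresponsive simply because your factor was absent. Whole seedlings would probably dilute any response.

Weigh spare cotyledon pairs and calculate seedlings per pool as target mass divided by mass per pair, staying below column capacity. Collect at least three independent pools per construct, cutting, blotting and freezing the cotyledons immediately.

Confirm the transgene transcript first, alongside a plant reference transcript and no-RT and plasmid controls. Then compare reference-normalized expression of each candidate with that in empty-vector cotyledons. Expect about three quarters of seedlings to contribute expressing cotyledons, but possibly a much smaller share of cells, so a weak response cannot exclude a target.

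Evidence for this organ pattern is limited. In your next infection, include a parallel batch with intron-containing GUS, ideally under your promoter, and stain whole seedlings to confirm it.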